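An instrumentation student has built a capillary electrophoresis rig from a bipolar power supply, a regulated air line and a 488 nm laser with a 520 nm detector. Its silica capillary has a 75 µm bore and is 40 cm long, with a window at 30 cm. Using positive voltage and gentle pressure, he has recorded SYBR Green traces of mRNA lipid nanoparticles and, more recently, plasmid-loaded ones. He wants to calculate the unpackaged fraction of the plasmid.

Start with the average velocity of a species:

v = (μ + μₑₒ)V/L + ΔP·d²/(32ηL).

Here μ is its mobility, μₑₒ the electroosmotic mobility, V voltage, L length, ΔP pressure, d bore and η viscosity. Only μ distinguishes species. Plasmid and loaded particles both lie near −4 × 10⁻⁸ m²/V·s at pH 8, and both take up dye. His positive-voltage traces therefore superimpose them, even though mRNA resolves, and integration cannot recover the fraction.

The remedy is to make μₑₒ nearly zero and V negative. Plasmid then leads by a wide margin. The averaged equation does not predict this gap, which may arise because the species occupy different streamlines.

A 50 µm bore of this length calls for −10 kV and 0.6 psi. Holding ΔP·d² constant gives 0.6 × (50/75)², so he should begin at **−10 kV and about 0.27 psi forward**.

First, he should condition the wall for a minute with dynamic neutral coating in place of NaOH, then introduce 25 mM Tris, pH 8.0, with 1:10,000 SYBR Green. Next, he stains intact particles with 10% by volume of 1:100 dye and injects at 0.44 psi for 10 seconds. He looks for plasmid near 2–3 minutes, followed by particles. Transfer to this bore is unproven, so he should watch for heating and tune voltage against pressure.

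Two controls establish the assignment. Extra plasmid must enlarge the front peak proportionally. Ten minutes in propanol at room temperature, before staining, must move signal into it. He should explore 10–50% and work on the release plateau.

Finally, area equals concentration times response, and shielding lowers the response inside particles. Each aliquot therefore needs matrix-matched plasmid standards. With dilution-corrected front-peak concentrations, percent unpackaged = 100 × C(intact)/C(disrupted). This may include external DNA–lipid complexes, and he must still determine recovery, linear range and detection limit.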